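Dear colleague,

Count dendritic cells after a week of mouse marrow culture, and you might declare granulocyte-monocyte progenitors nearly incapable of making them. Their output actually peaks after the second week, probably because they go through several intermediate stages. A schedule built around faster cells hides what slower ones can do. Keep that in mind as we turn to your plan.

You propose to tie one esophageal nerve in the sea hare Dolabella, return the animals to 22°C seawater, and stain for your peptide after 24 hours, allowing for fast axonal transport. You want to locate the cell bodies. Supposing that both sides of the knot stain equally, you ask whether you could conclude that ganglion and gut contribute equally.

You too have timed your only observation by something quick, so a slow change would read as none. Your one-day nerve is the one-week culture, and axons from a single source could masquerade as an even mixture.

That result would be inconclusive. In living Aplysia near 15°C, this nerve looks unchanged at one day and varies at two. Three days are needed, and the sign is fading of the disconnected segment, probably through degeneration, with no guarantee of buildup. Your species and temperature need their own time course, so try one, three and six days. Compare each segment with the untied nerve, and look for the cell bodies on the side opposite any loss.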